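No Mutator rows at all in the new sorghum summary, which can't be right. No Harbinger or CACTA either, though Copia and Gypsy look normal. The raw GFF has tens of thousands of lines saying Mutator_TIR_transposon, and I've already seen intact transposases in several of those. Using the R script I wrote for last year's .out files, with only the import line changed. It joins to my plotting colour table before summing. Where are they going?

They're almost certainly being lost at the colour table join. Mutator_TIR_transposon is an EDTA-style Sequence Ontology name, whereas your table presumably has RepeatMasker names such as DNA/MULE-MuDR. An inner_join or default merge silently drops anything unmatched.

Run anti_join(te, colours, by = "superfamily") %>% count(superfamily), substituting your own names, and see which case you have:

1. If the missing groups appear, the labels differ. EDTA's Classification attribute typically uses DNA/DTM for Mutator, DNA/DTH for Harbinger and DNA/DTC for CACTA, but keeps LTR/Copia and LTR/Gypsy, which would explain their survival. Recode to one naming scheme, including MITE/DTM and its equivalents.
2. If you get NAs, the import is failing to parse their classification. Read the file with rtracklayer::import and use the type column.
3. If they don't appear, count rows after each earlier step, looking for a leftover filter on class names.

Then sum first, left_join the colours last, and make the script stop on unmatched labels. Check hAT, Tc1/mariner and Helitrons too, as they may have gone the same way, and recalculate any percentages based on the surviving total.

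If this is EDTA output, also drop the repeat_region, long_terminal_repeat and target_site_duplication rows belonging to intact LTR elements before summing, or you'll count those bases more than once.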